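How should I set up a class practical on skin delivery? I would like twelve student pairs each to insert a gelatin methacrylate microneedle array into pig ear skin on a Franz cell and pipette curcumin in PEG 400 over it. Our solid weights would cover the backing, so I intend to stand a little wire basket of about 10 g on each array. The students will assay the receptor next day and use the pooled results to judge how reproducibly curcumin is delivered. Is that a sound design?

Test the baskets before the class does. Under PEG 400, lightly weighted hydrogel arrays can end up out of place and unswollen, giving zeros beside good replicates. Your gelatin methacrylate may behave differently, but if it does the same, students will wrongly conclude that curcumin delivery is erratic.

Run several basket cells alongside several with a clamped grid, inserting all arrays identically. For the grid version, surround the inserted array with a 0.5 mm steel spacer ring to allow swelling. Lay a rigid steel grid over it, starting with one 28 mm across and 0.5 mm thick with about 60 mm² open. Clamp this between the donor chamber and skin, then add 1 mL of solution.

After 24 hours, see which needles remain embedded. Whether a failed array slipped out early or never went in properly, you choose the holder by that same count. Have the students make this inspection too, and record a loose array's zero as a setup failure.

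Keep the baskets if all their arrays stay in. If they don't, and the grids do better, equip the class with grids.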